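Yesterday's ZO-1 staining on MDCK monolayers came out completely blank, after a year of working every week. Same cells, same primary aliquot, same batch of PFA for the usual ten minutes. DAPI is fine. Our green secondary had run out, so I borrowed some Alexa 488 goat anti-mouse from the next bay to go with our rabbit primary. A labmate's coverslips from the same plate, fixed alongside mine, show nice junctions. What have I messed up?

It's the borrowed secondary: anti-mouse won't recognise your rabbit primary. Your cells and fixation are almost certainly fine, and you can probably rescue the same coverslips.

1. If they're mounted, remove any sealant and soak them in PBS until they lift without force.
2. Wash three times in PBS and block for 30 minutes.
3. Add an anti-rabbit secondary at your usual dilution, or 1:500, for an hour in the dark. Any colour your microscope can image will do, though avoid goat-reactive secondaries, which would bind the leftover goat antibody.
4. Wash three times and remount.

The primary should still be bound, so junctions ought to appear. If they're faint, repeat the overnight or usual primary incubation, followed by anti-rabbit. If hard-set mountant won't release, staining a spare coverslip is quicker.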